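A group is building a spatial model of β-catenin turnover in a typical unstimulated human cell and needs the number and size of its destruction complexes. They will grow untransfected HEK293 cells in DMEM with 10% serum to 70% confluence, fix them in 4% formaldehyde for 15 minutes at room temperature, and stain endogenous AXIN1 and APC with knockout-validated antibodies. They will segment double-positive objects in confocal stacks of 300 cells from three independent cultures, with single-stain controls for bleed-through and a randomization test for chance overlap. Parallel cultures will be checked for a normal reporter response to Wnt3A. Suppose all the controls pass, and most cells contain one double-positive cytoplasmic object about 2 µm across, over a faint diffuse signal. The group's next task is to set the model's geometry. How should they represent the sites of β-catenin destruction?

I have little doubt that these objects contain AXIN1 and APC. Knockout validation, single stains and randomization deal with nonspecific binding, bleed-through and chance overlap, and 300 cells from three cultures make a sampling accident unlikely. Formaldehyde can distort protein assemblies, but I would not expect it to build one large body in cell after cell.

Why only one, though, and why so large? A centrosome could explain a single focus, although 2 µm is generous for one. The cell line offers another explanation. HEK293 was transformed with adenovirus DNA and still makes E1B-55K, which accumulates in a large cytoplasmic body, commonly one per cell near the nucleus, and sequesters host proteins including p53. That closely matches the number and size seen here. Labs differ on whether they see AXIN1 and APC in such a body, but if it does collect them, every staining control would pass, yet the structure would be absent from the typical human cell the group wants to model.

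The normal Wnt3A response does not settle this. It shows that the cells have regulated destruction machinery somewhere, without locating it. Complexes too small for a confocal microscope to resolve could be doing the work within the diffuse signal. Nor does faintness make that pool minor. A 2 µm sphere occupies about 4 µm³, so in 1,000 µm³ of cytoplasm it could be twenty times brighter than its surroundings and hold under a tenth of the protein.

Placing all destruction in that sphere would force every β-catenin molecule to reach one sink. The model's gradients, encounter times and fitted rates could then reflect a viral protein's behavior.

I would represent destruction as many small complexes spread through the cytoplasm, leaving their number and size as unmeasured parameters. Before fixing that geometry, I would co-stain for E1B-55K and repeat the imaging in human cells without adenoviral genes, such as RPE-1. I think viral sequestration is likely, though unproven, and I am much surer that these images do not justify a single destruction site.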